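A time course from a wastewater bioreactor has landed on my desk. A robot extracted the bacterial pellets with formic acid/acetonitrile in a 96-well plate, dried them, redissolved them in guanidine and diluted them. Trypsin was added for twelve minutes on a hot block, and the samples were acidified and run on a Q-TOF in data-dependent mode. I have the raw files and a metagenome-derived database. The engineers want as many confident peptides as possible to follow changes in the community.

Twelve hot minutes in guanidine is very little opportunity for trypsin to finish. Long peptides with several intact cleavage sites could be the majority, whichever instrument measures them. A search allowing two missed cleavages leaves many of those sequences out of its candidates, so I cannot use its identifications to judge the digest.

First, I will export m/z and charge for every fragmented precursor, assigned or otherwise, and make a histogram of M = z × (m/z − 1.0073). Well-digested material falls largely under 3,000 Da. A substantial heavier population would point to unfinished digestion. High charges would support that, although a mean near 3+ would not rule it out.

Second comes the change that matters most: I will permit five missed cleavages. I will also lift the mass ceiling to about 6,000 Da and extend the length and charge limits, or those filters would discard the same peptides. Recovering them should far outweigh the cost of the larger search space.

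Third, I will take early, middle and late samples and search each at two, three, four and five, keeping 1% FDR and all other settings constant. If five still clearly beats four, I will try six and beyond. The lowest value near the plateau then applies to the whole plate.

Fourth, I will verify that the new peptides really carry the additional uncleaved sites and stand well clear of decoy scores. I will inspect some isotope envelopes too, since large ions are more easily given the wrong charge.

I anticipate two to three times as many peptides, though proteins need not rise equally. That estimate has a narrow basis and may not transfer exactly to this community and instrument, so I will report what my own searches give.

Finally, a large gain means the robot's digest needs improving. Sixty minutes at 50°C is an untested option, which I would assess with the same histogram and searches.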